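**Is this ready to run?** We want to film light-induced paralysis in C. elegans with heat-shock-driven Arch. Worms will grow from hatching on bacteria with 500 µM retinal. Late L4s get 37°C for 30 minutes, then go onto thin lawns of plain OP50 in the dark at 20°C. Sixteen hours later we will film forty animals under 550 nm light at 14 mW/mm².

**Best answer:** Your schedule relies on something eaten earlier still being around when a new protein arrives. When stores fade faster than the protein accumulates, even a long period of advance feeding is wasted.

Your store is retinal, which apparently falls too low within about 6 hours of withdrawal, and your latecomer is Arch, which needs about 12 hours to become fully effective. Expect essentially no paralysis, and forty films that wrongly suggest a dud strain.

Retinal must be available while Arch is present, so put 500 µM in the recovery lawns too. Your 16-hour test should then stop roughly nine worms in ten. If you need plain lawns for filming, postpone the transfer until 24 hours after heat shock and film then. Once loaded, Arch keeps working for at least a day without more retinal.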